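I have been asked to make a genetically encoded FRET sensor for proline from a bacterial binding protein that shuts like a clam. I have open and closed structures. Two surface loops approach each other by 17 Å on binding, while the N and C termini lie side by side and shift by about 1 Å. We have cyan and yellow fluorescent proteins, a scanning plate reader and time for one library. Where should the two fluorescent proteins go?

The signal will come from energy passing between two chromophores, with efficiency E = 1/[1 + (r/R0)^6]. Their separation is r, but R0^6 is proportional to the orientation factor κ², which ranges from 0 to 4. A tightly tethered pair can therefore respond just by turning.

My instinct is to use the loops, but two bulky insertions could spoil folding or closure, even where small dyes would fit. The nearly stationary termini may well give more hits. The evidence is narrow and both explanations are unproven, so my screen will have to decide.

1. I will build donor–linker–intact binding protein–linker–acceptor, with exchangeable fluorophore cassettes.
2. I will cross every native and circularly permuted donor with every such acceptor. Permutation moves the attachment point and so changes the chromophore's angle. Five of each gives 25 pairs, and I cannot predict the winners, so I will make them all.
3. I will record full emission spectra at low and high proline.
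4. I will keep clones whose donor and acceptor peaks move reproducibly in opposite directions. Either sign counts, since closure can lower FRET. Large intensity changes without that signature get rejected.
5. I will vary each linker independently over three, five and seven residues, leaving rigid polyproline linkers for later.
6. I will confirm reversible FRET by donor lifetime, using E = 1 − τ(sensor)/τ(donor alone). The shift may be only a couple of tenths of a nanosecond.
7. I will titrate purified sensor with proline, likely competitors and mixtures, because fusion can alter selectivity. Then I will recalibrate in the compartment where it will be used, since affinity and response can both change there.

If the termini prove necessary for function, or the library fails, I will try exposed loops away from the binding pocket.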